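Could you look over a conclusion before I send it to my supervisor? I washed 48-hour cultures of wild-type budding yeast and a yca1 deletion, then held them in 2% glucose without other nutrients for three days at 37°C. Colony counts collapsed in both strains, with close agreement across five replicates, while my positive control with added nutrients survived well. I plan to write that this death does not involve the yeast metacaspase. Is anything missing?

So far you can write only "no protection detected at 2% glucose." Killing levels off near 10 mM, and 2% is 110 mM. Both doses kill wild type about equally, but the higher one can hide a roughly thousandfold benefit from a deletion. Neither replicates nor a strong positive control will reveal that.

1. Expose wild type to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, keeping culture age, density, temperature and duration fixed. The 10 mM figure rests on one strain background, so yours may differ.
2. Take the lowest dose that gives full killing, with counts still above your detection limit.
3. Test both strains at that dose and at 110 mM, and confirm that glucose remains in the low-dose supernatant.
4. Calculate S = final CFU / initial CFU, then protection = log10(S_mutant / S_wild type). Compare protection between doses, with confidence intervals.

If the deletion helps only in low glucose, report dose-dependent protection. If it helps at neither dose, state how much protection your intervals still allow.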